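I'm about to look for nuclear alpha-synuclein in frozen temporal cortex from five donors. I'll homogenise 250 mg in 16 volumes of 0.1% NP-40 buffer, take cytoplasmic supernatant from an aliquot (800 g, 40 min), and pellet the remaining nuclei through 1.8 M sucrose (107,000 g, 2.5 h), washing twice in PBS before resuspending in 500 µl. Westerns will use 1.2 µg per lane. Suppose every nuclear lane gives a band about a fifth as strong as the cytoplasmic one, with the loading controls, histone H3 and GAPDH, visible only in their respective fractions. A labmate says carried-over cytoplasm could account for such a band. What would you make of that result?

Let's work out how much cytoplasm your labmate's explanation needs. We load equal protein, so a band a fifth as strong requires roughly 0.24 µg of the nuclear lane's 1.2 µg to be cytoplasmic, assuming a reasonably linear signal. That is heavy contamination. Our nuclei have crossed dense sucrose and been washed twice, and if each step leaves roughly 5% of the previous liquid, only about one part in ten thousand survives. That would be a few micrograms of cytoplasmic protein among probably hundreds of micrograms of nuclear protein.

The same contamination would also bring GAPDH at a fifth of its cytoplasmic strength. Could we miss that with such a small load? We could if the cytoplasmic band were barely visible, but GAPDH is abundant, and a fifth of a clear band should show.

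We should also consider material that GAPDH tracks less well, since alpha-synuclein is concentrated in presynaptic terminals and binds vesicles. But vesicles, synaptosomes and myelin are too buoyant to pellet through 1.8 M sucrose, the detergent helps strip attached membranes, and intact terminals would carry GAPDH too. Our 800 g supernatant also retains much of that synaptic material, so we're comparing against a lane already rich in alpha-synuclein. A trace clinging to nuclei is unlikely to reach a fifth of it in all five donors.

We should therefore read the result as good evidence for a nuclear-associated pool of alpha-synuclein, with carried-over cytoplasm an unlikely explanation. Running 5%, 10% and 20% cytoplasmic loads on the same blot would show your labmate the GAPDH band that their explanation predicts. We'd report the fifth as signal per microgram of protein, which is different from the nuclear share of the cell's total.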